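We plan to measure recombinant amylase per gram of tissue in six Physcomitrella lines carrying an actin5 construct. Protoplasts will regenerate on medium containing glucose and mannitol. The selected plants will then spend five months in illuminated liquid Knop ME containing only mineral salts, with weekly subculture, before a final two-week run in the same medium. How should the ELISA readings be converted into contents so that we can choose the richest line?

Begin with what reaches the well. A tissue sample of dry mass m contains q units of extractable, detectable amylase per gram. Extraction into a volume V gives a concentration of qm/V. After dilution by a factor D, the assay sees c = qm/(VD). Rearranging gives q = cDV/m.

The value of q belongs to a line under particular growth conditions, so we must ask whether those conditions could mislead us. They can when the production culture contains sugar. In at least one actin5 Physcomitrella line, tissue grown in the light with 1% glucose or sucrose has far less measurable product after two to three weeks.

Here, glucose is supplied only during regeneration. After n doublings, the original material can make up no more than one part in 2 to the power n of the culture. Even ten doublings bring that to about a thousandth, and five months of weekly transfers also wash out the original medium. The harvested filaments will have grown on light and minerals. There is no sugar effect to correct for, and no need for additional flasks to test one.

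The ordinary procedure therefore applies.

1. Inoculate replicate flasks of each line equally, and grow them under the same light for the planned two weeks.

2. Harvest, freeze-dry and weigh the tissue, then extract a known mass m in a known volume V.

3. Assay several dilutions alongside amylase standards and an extract of untransformed moss.

4. Obtain the background-corrected concentration c from wells within the standard range, and confirm that the dilutions give consistent values of cD.

5. Calculate q = cDV/m for each flask. With c in micrograms per millilitre, V in millilitres and m in grams, q is in micrograms per gram.

6. Find the mean and spread for each line.

Keep the regeneration recipe as written, and take forward the line with the highest reproducible q.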